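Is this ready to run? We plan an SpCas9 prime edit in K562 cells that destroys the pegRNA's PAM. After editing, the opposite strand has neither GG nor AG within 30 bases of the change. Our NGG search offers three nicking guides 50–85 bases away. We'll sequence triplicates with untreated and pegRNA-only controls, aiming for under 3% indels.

Best answer: Many would worry about the pegRNA nicking the finished allele again, but losing its PAM takes care of that.

A subtler issue is that you admitted only the standard type of candidate, which loses weaker, workable types whenever any are present. An NGG search can overlook a NAG guide that overlaps the edit, nicks mostly after editing and so keeps indels low.

That requires a NAG close to the edit on the opposite strand. You have no AG there, so there was no such guide to overlook, and without GG there is no NGG version either.

Run your three PE3 guides as planned. Among those that outperform the pegRNA alone and stay under 3%, take the best editing-to-indel ratio. If none does, leave out the second nick.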